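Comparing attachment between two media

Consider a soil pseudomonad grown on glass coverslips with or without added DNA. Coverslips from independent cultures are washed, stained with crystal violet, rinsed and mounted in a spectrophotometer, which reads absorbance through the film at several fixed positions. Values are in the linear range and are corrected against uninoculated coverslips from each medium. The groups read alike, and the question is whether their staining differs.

Similar readings can mislead when dye is first extracted into ethanol, because one treatment may leave more behind, and a second elution with 10% acetic acid is then needed. Here the light passes through the stained film itself, so tightly held dye is measured along with the rest. Proceed with the ordinary comparison. Average the positions on each coverslip, then calculate the difference between group means and its confidence interval, using cultures as replicates. If the interval excludes any meaningful effect, report that staining is unchanged.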